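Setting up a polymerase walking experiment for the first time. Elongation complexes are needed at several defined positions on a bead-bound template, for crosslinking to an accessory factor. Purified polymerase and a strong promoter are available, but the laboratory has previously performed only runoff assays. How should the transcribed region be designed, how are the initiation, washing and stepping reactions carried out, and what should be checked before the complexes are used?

Form one stable halted complex by omitting an NTP, then advance it with NTP subsets, washing between steps. These starting conditions assume a bacterial polymerase.

1. Design the first 20 or so transcribed bases to lack U, with the first U immediately after the halt. Downstream, make each target reachable with at most three NTPs per step, with the next base requiring an absent one. Avoid U-rich stretches and hairpins, which encourage backtracking or release. RNA emerges at about 15 nucleotides, so allow extra length if the factor binds it.

2. Make the template by PCR with one biotinylated primer, leaving about 100 bp between the bead and the promoter, and bind it to streptavidin magnetic beads.

3. Incubate 25 nM template with 50 to 100 nM holoenzyme for 10 minutes at 37 °C in 20 mM HEPES pH 7.9, 50 mM KCl, 10 mM MgCl2 and 0.1 mM DTT. Add 100 µM initiating dinucleotide and 10 to 25 µM each of ATP, GTP and CTP, including a radiolabel, for 5 to 10 minutes. Use high-purity NTPs to limit readthrough.

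4. Wash once with buffer containing 0.5 M KCl to remove loosely bound polymerase, then four times with transcription buffer. Never let the beads dry.

5. Add the next subset at 5 to 10 µM for 2 to 5 minutes at room temperature, wash four or five times, and repeat. Save a sample at every stop and start with enough beads to cover losses.

6. Check for one dominant RNA on a 15 to 20% urea gel, and compare beads with supernatant for release. Hold an aliquot for the crosslinking time, then chase with all four NTPs, aiming for about 90% extension. Overshooting calls for more washing, while failure to chase suggests arrest, often cured by moving the halt.

Add the factor after the final wash and crosslink promptly, with no-factor and no-crosslinker controls. If losses accumulate, use a separate single-halt template for each position.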